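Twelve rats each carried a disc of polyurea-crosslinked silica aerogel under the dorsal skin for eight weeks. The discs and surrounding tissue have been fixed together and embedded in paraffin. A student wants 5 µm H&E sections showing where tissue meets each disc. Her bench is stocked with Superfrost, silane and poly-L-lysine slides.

**Which of her slides should she use?**
She should use none of them, and mount the sections on glass coated with egg albumin, which can hold this aerogel through H&E and coverslipping.

**What would she probably see with her usual stock?**
She would see tissue around a disc-shaped gap. The aerogel survives paraffin processing and cutting, but readily comes off all three slide types early in staining.

**How can she confirm her choice?**
Evidence for albumin is limited, so she should inspect one section for aerogel before dewaxing and again after coverslipping.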